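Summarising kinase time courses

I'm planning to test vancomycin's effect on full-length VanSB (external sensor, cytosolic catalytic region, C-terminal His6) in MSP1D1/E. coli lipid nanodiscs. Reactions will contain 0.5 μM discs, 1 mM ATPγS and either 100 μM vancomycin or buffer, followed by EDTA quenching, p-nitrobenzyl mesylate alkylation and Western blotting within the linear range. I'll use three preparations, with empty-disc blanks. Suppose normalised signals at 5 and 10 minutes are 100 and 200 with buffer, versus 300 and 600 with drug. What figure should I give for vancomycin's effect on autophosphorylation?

Let's start with the slopes. With buffer, we gain 100 units between 5 and 10 minutes, or 20 units per minute. With vancomycin, we gain 300, or 60 per minute. Both lines extrapolate through zero, so we see no sign of a lag, burst or approaching plateau. With the blot in its linear range and ATPγS in roughly 2,000-fold excess over discs, we can reasonably treat these as initial rates.

Now let's draw the protein, with its sensor on one side of the membrane and its catalytic region on the other. Could the drug and nucleotide be reaching different populations? In sealed vesicles that would matter, but a nanodisc exposes both faces to the same solution, so each kinase can meet both.

We might also wonder about the His6 tag, since it sits at the catalytic end. It is present in both reactions, so any general effect on turnover divides out. To create this response, it would have to interact with vancomycin or substantially shift the balance between inactive and active kinase. A short terminal tag, across the membrane from the sensor and bearing little resemblance to the drug's D-Ala-D-Ala target, is an unlikely candidate for either, and nothing here points that way.

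So we divide 60 by 20 and report that 100 μM vancomycin increases the initial autophosphorylation rate about threefold, a 200% increase, measured as thiophosphorylation with ATPγS in nanodiscs. We calculate that slope ratio from the blank-corrected signals for each of the three preparations and give the mean and spread. The figure is a relative rate under these conditions, since the blot units don't give us an absolute turnover number.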